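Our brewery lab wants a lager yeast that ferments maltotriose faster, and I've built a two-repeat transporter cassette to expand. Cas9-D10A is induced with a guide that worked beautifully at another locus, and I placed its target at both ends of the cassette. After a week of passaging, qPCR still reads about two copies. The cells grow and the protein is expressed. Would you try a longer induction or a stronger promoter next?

I would change one target first. Matching strong nicks can block expansion, so driving both harder may not help. Retain your target at one end, install a different, moderate one opposite, and express both guides. Aim initially for a third to half of the strong guide's solo rate, measuring each in this cassette, because activity elsewhere may not carry over. Also try a barely active partner, which can still boost expansion severalfold. Evidence is thin and may not transfer to lager strains, so compare copy gain per generation against your current design.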